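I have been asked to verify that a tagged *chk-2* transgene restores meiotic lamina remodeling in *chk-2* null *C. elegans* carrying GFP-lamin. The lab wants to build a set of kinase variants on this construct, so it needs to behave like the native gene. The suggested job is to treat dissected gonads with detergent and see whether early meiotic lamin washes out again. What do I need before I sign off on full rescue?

Without CHK-2, lamin stays put in detergent, so washout would tell me that the transgene does something. But it could supply too little activity and still pass. In these gonads, some partial phosphorylation mutants release their lamin while missing the normal drop in rim-to-interior ratio at meiotic entry. There is even a kinase example, a *plk-2* mutant in which most lamin extracts but the drop is much reduced. My claim of full rescue therefore depends above all on measuring that ratio in gonads that never see detergent.

I'll start with about five unextracted gonads each from the rescued line and wild type with the same lamin tag, plus the null as a reference for failure. I'll take single confocal planes through mitotic and transition-zone nuclei at fixed settings and have someone code the files.

For each nucleus, I'll subtract background from the rim and interior intensities and divide the first by the second. Each gonad then gets one score, its mean transition-zone ratio over its mean mitotic ratio. Wild type has to come out below 1 before I interpret anything.

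The comparison that matters is rescued line against wild type, because beating the null shows only some rescue. Gonads are my replicates, and I'll dissect more if the confidence interval on the difference is wide.

I still want extraction to help grade any shortfall. Separate gonads will get 0.5% Triton X-100 in PBS for 5 min and 2% formaldehyde for 10 min, with imaging within 24 h. I'll express early meiotic rim signal as a percentage of mitotic rim signal, staying clear of later nuclei because normal lamin is resistant again by mid-pachytene.

Normal washout with a shallower drop will go down as partial rescue. I'll release the construct for variant building only if it matches wild type in both assays.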